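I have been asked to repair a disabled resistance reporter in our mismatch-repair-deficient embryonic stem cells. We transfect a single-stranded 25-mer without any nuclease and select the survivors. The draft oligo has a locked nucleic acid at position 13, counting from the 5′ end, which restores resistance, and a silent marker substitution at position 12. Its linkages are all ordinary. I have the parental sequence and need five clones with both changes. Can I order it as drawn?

First I should map the marker against the selected base, because that decides whether the backbone needs attention. They are at 12 and 13, side by side in the centre.

I would worry if the marker were out in the 5′ arm, say at position 5. The first six to eight nucleotides are apparently cut away by an endonuclease after annealing, so most resistant colonies would lack it. I would then make linkages 5–6, 6–7 and 7–8 phosphorothioate. Protecting the terminus would not help, since the cut is internal.

My marker lies within the short central stretch that normally reaches the genome. It should travel with the selected base, so the ordinary design stands.

1. I will check the oligo against the parental sequence and confirm that the marker is silent in the repaired codon.
2. I will order it as drawn, with the locked base at 13 and phosphodiester linkages throughout.
3. I will transfect as usual, alongside a no-oligo control that shows whether resistance arises spontaneously.
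4. I will plate generously, allow recovery, select, and record resistant colonies per cell plated.
5. I will pick well-separated colonies and sequence across both positions. The fraction carrying both changes is my estimate of p.
6. I will choose the total number of colonies n so that Binomial(n, p) gives at least five clones with 95% probability. Ten is enough if p is 0.7 or higher, so I will start there and keep spares.
7. I will expand and freeze five confirmed clones.

I expect nearly every edited colony to carry the marker, although I have no measurement at this locus yet. The routine sequencing will check that. The order can go in today.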